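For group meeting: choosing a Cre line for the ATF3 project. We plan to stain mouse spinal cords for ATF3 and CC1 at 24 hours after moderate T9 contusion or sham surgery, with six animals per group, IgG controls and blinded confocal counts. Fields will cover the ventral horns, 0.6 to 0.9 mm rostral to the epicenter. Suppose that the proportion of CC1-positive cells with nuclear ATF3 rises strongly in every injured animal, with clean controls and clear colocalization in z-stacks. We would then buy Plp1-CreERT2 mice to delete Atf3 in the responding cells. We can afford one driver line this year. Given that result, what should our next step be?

The purchase depends on the ATF3-positive, CC1-positive cells being oligodendrocytes. Six animals per group and blinded counts make chance and scoring bias unlikely explanations. The z-stacks largely exclude a neighbour's nucleus overlapping a CC1-positive cell body, and the IgG controls address nonspecific binding in damaged tissue. I would believe that both signals are in the same cell.

But does CC1 still identify the same population a day after contusion? The antibody recognizes Quaking 7, an RNA-binding protein whose abundance a cell can regulate. It is not a permanent lineage label, and cells responding to injury could gain it. Neither sham tissue nor an IgG control would expose that, because the staining would be real and specific to injury.

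The location makes this worry concrete. Ventral horns less than a millimetre from the epicenter contain stressed motor neurons and interneurons, and ATF3 induction is a characteristic early response of injured neurons. If those neurons also became CC1-positive, I would see exactly the proposed result in every animal. Reactive astrocytes are another possibility, although the timing and location make me suspect neurons first. Oligodendrocytes can mount stress responses too, so I cannot exclude them, but mistaken identity seems a substantial risk. In that case, Plp1-CreERT2 would leave Atf3 intact in the very cells we meant to study.

I would hold the order and stain spare sections from the same cords for ATF3 and CC1 together with SOX10 and NeuN. Because injured neurons can lose NeuN, I would require positive SOX10 staining before calling a cell an oligodendrocyte. If most responders are SOX10-positive, buy Plp1-CreERT2. If they are SOX10-negative with neuronal staining or morphology, as I suspect they may be, spend the money on a neuronal driver.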